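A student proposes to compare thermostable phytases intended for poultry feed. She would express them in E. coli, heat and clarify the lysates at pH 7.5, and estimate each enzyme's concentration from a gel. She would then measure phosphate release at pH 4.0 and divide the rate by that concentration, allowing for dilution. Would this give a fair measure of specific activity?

Assuming only dissolved enzyme works, rate = a × f × C, where a is specific activity, C is the gel-based concentration, and f is the fraction still dissolved during the assay. Her calculation gives a × f, so it requires f near one.

Surviving heat does not establish that. Thin evidence from an archaeal reductase shows that such preparations can precipitate in acid, and phytases might too.

She should incubate equally diluted aliquots at both pH values under assay conditions, spin, compare supernatants and pellets by gel, and assay the acidic supernatant. If the enzyme stays soluble and active, she should proceed. If it pellets only in acid, she should try unheated affinity purification and recheck.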